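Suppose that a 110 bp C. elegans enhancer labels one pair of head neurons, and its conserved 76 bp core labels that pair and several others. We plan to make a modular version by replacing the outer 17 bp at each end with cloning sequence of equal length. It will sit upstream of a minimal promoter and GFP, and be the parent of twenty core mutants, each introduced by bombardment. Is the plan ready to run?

The design uses a test of a part on its own to justify rewriting that part's surroundings. But removing sequence and replacing it leave different spacing and junctions. Where activating and repressing elements lie close together, a trimmed piece may also work under different controls from the whole.

Here the extra neurons are the warning. The core may label our pair through a broad activity, which says little about what the complete enhancer needs. The modular parent is really an untested double flank mutant. If it is silent, twenty mutants could be built on a useless background, and their darkness misread as evidence for essential sites.

The plan is therefore not ready. A core that works with its flanks deleted can be completely silent with them substituted. Neither the cause nor the frequency of this is known, so it has to be tested.

Take the 110 bp fragment as the reference. Delete the left flank, the right flank and both, and make the three matching substitutions at constant length. Score the target pair and other neurons separately. Confirm any silence in several independent lines carrying a transformation marker, alongside the reference, and try a second replacement sequence. Adopt the modular parent only if it retains both strength and specificity. Otherwise, build the twenty mutants between native flanks.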